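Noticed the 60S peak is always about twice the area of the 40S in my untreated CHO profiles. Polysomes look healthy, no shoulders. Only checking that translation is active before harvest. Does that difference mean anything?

No, that's normal. The trace mostly measures RNA, and the 60S contains about two and a half times as much as the 40S, so similar numbers of free subunits give roughly the difference you see. Healthy polysomes show that translation is active, so go ahead and harvest.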